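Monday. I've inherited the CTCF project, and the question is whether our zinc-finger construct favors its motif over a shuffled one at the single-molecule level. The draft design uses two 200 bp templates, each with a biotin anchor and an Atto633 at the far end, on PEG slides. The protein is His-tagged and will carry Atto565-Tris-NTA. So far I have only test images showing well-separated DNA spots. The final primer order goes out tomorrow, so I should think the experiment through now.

What besides CTCF binding could put a protein spot on a DNA spot? The Atto633 could. It has been reported to interact with this very Tris-NTA label, and those events would land exactly on my templates. Sampling bare surface would never show them. Both templates would gain false hits, the preference would look weaker, and my dwell times could be contaminated.

My first instinct is to bleach after mapping, but the bleached molecule is still there and might still stick. Moving it farther from the motif leaves it just as exposed, and I wouldn't expect PEG to keep two dyes apart. It has to come off, which changes tomorrow's order.

1. I'll put an NdeI site about six bases from the dye primer's 5′ end and keep biotin on the other primer. Cutting will release roughly ten nucleotides with the dye.
2. I'll confirm that each template cuts once, leaving the full footprint and flanks anchored.
3. I'll choose enzyme amount and time by following spot loss to a plateau beside a no-enzyme lane. Nearly all spots should go.
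4. I'll stain a spare digested lane to make sure the DNA stays.
5. For the real run, I'll load and map one template, then the other, in the same field with fiducial beads. Dim illumination will keep bleaching from passing as cleavage.
6. I'll digest with lasers off and stage untouched, then flush out enzyme, fragments, and buffer.
7. I'll reimage, correct drift, and discard anything still glowing.
8. I'll start the movie, inject CTCF, and compare the templates at their saved positions, taking the radius from my measured offsets.

The evidence is thin: it is qualitative, comes from a polystyrene-coated surface, and doesn't address bleached dye. So I'll run cut and uncut shuffled DNA against both labeled CTCF and free label. If cutting changes nothing, I can stop digesting. If the motif and shuffle still look alike with the dye gone, the poor discrimination may be real.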